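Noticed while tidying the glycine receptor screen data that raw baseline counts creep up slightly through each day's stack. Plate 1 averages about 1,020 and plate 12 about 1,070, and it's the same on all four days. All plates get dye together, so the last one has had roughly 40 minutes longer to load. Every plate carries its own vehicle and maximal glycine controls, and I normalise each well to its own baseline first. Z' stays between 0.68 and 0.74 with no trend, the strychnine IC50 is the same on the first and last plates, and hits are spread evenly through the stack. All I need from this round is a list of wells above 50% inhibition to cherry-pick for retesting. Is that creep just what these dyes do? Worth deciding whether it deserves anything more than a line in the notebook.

Yes, that's ordinary dye behaviour, and a line in the notebook is all it needs. A rise of about 5% with 40 minutes of extra loading fits the dye continuing to equilibrate, and the same pattern on all four days is what I'd expect from loading the whole stack together.

It doesn't affect the hit list. Normalising each well to its own baseline takes out the brightness difference, and each plate's controls take care of any change in the response window. If the extra loading mattered, I'd expect a trend in Z', a shift in the strychnine IC50 or hits collecting at one end of the stack, and I see none of those. There's no reason to add a correction, stagger the loading or rerun anything.

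For the notebook: "Raw baseline rises about 5% from plate 1 to plate 12 (about 1,020 to 1,070) on all four days, consistent with roughly 40 minutes of extra dye loading. Z' 0.68 to 0.74 with no trend, strychnine IC50 unchanged, hits evenly distributed. No correction applied beyond the usual normalisation."

Next I'll export the wells above 50% inhibition against their own plate's controls, keeping plate ID, well and compound ID together, and get the cherry-pick going.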